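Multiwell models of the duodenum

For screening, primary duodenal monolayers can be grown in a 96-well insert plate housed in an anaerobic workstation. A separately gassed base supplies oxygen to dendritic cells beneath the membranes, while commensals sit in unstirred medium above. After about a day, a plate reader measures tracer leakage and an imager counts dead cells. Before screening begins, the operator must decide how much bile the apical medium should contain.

Make this decision in fully assembled wells. Under apical hypoxia, bile and commensals can each destroy an epithelium that survives both together, so demanding that each be harmless alone can exclude a working dose. Test 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without bacteria. Select the dose nearest 4 mM whose inoculated wells match sterile, bile-free hypoxic wells in viability and leakage, even if the single-component controls fail. Because the evidence is sparse, repeat this check for each donor and community.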